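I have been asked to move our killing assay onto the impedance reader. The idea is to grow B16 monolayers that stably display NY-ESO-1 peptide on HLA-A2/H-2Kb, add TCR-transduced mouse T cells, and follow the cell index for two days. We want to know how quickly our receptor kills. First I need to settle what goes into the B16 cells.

Ordinarily I would borrow a single-chain trimer with mouse β2m and Y84A or a disulfide trap. With this hybrid and epitope on B16, though, both draw nothing from T cells that kill pulsed targets. My traces would make a good receptor look dead.

So I will link the human β2m leader, epitope, a 15-residue glycine-serine spacer lacking cysteine, mature human β2m, a 20-residue glycine-serine spacer and the anchored hybrid chain, keeping Y84 and adding H74L (mature numbering). I will stain for human β2m and plate an irrelevant-epitope counterpart.

Comparison wells get untethered-hybrid B16 pulsed with 10 µM NY-ESO-1 C9A peptide, at two T cells per target. All targets get IFN-γ beforehand. If only those comparison wells show specific killing, I suspect my construct.

Can I count on this? The complete design does trigger specific killing on B16. I cannot say which of its changes matter, and an unrelated TCR needs its own confirmation. I will order it unaltered and put the pulsed wells on plate one.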